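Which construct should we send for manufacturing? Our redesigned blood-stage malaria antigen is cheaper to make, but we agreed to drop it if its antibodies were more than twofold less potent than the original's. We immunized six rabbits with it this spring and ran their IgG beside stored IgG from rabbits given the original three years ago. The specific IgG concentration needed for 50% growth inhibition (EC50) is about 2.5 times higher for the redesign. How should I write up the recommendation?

Best answer: Recommend postponing the decision. Separate rabbit cohorts given an identical vaccine can differ two- to threefold in EC50, enough to explain your whole gap. Sharing plates controls measurement drift, but each sample still carries its cohort's antibody quality. The evidence for such shifts is small and their cause unknown, so you cannot apply a correction factor.

Randomize one batch of rabbits among the redesign, the original on its original regimen, and negative controls. Immunize them together and bleed them at the same interval. Choose n per group so that t × s × √(2/n) is well below log 2, where s is the between-animal standard deviation of log EC50 and t is Student's critical value.

Quantify all samples against one tag-free antigen, balance groups across plates, and fit one EC50 per animal. Calculate the redesign-to-original geometric mean ratio from these concurrent groups only. A confidence interval wholly below two supports manufacturing, one wholly above supports dropping it, and one spanning two is inconclusive.

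Run the stored IgG separately. If it reproduces its old values but differs from the fresh comparator, suspect a cohort or vaccine-lot effect.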